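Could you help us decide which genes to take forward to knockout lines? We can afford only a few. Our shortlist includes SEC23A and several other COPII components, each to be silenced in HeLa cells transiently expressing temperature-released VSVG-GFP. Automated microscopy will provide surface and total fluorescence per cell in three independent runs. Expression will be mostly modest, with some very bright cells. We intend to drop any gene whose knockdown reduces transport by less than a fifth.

Each well's score will come from cells carrying very different amounts of cargo, with the modest majority dominating the average. That could cost you SEC23A. Its knockdown removes about a tenth of transport in modest expressers but nearly a third in bright ones. Those loosely established figures straddle your threshold. Whether your other genes behave similarly is unknown, so check each.

1. Retain healthy cargo-positive cells, including the brightest and those without surface staining. Rule out detector and antibody saturation.
2. Score each cell as background-corrected surface signal over background-corrected GFP.
3. Define common GFP bins before comparing genes.
4. In every run, calculate 1 − knockdown/control from the mean scores in each bin, confirming comparable expression. Add fields where bright cells are few.
5. Check that your choices survive shifted boundaries.

Use a pooled score only where the effect is flat and overall expression is similar. Otherwise, apply your threshold per bin. Keep genes that reproducibly pass in bright cells as candidates, noting that this does not establish a defect at natural cargo levels.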